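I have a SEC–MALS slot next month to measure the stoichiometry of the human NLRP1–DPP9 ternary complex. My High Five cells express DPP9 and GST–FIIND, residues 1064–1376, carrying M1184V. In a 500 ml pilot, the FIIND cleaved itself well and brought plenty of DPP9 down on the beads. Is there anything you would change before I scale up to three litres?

Yes, coinfect with a SUMO–UPA virus too, placing SUMO immediately before residue 1213. Even well-cleaved FIIND holds on to its UPA, leaving too little for the extra copy that the ternary complex needs. Your beads can capture a binary complex, but with a Kd of 2–4 µM it largely dissociates during SEC–MALS.

Keep the pilot as a control, since not every lab sees the same behaviour. Inject both at 0.5–1 mg/ml. Expect DPP9 dimer near 200 kDa from the pilot, and a double peak with SUMO–UPA. Fit its front separately, looking for 250–265 kDa.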